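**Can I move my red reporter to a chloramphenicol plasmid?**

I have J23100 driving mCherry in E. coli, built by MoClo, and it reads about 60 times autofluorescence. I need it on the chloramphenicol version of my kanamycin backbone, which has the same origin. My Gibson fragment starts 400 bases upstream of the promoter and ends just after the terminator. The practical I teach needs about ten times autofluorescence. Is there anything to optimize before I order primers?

**Best answer:** No, go ahead with the ordinary cloning.

Moving a short promoter causes trouble when the DNA immediately upstream changes. RNA polymerase contacts bases ahead of the -35 box, so even a different four-base assembly scar can shift expression more than tenfold. If you were reassembling the bare promoter behind another fusion site, I would suggest restoring the old junction or screening random 36-base spacers against your current brightness.

However, your fragment starts 400 bases upstream. The original scar and its surroundings come along with the promoter, and your new join lies far outside the region that polymerase contacts there. The promoter therefore keeps its local context, and a spacer would only disturb an arrangement that already works.

Amplify the fragment, assemble it, select on chloramphenicol and sequence the insert and joins. Then measure a few colonies beside the old strain and a nonfluorescent control, as you would for any new plasmid. With the same origin, I would expect broadly similar brightness, and you have plenty of room for modest differences.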